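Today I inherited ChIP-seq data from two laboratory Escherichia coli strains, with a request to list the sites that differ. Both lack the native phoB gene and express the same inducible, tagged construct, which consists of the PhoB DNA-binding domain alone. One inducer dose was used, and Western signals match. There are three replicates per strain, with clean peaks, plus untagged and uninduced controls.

Is one dose enough? I would doubt it for a full-length regulator whose binding depends on phosphorylation. There, the phosphorylated share can differ around fivefold between strains with equal protein, and sites can go missing on either side. I would then want low and high induction in both strains, with Phos-tag measurements.

This construct, though, has no receiver domain. The aspartate that the kinase phosphorylates is absent, and there is no native PhoB to compete for sites. Matching abundance is therefore the appropriate control, and I can use the existing data.

I will call peaks against the controls with the same cutoffs for both strains, namely enrichment above four and an irreproducible discovery rate below 0.05. Then I will compare enrichment at each site and revisit apparent absences at a looser cutoff. For differences that survive, I will look for missing genes or altered promoters.

Reports on these comparisons are mixed, so I will check the interesting sites by ChIP-qPCR before handing over the list.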